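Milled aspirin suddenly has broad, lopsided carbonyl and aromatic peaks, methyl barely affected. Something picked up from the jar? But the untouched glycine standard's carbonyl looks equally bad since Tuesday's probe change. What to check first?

Check the magic angle first. Jar contamination can't explain the untouched glycine, whereas a probe change can easily leave the angle slightly off. Carbonyl and aromatic carbons have large shift anisotropies, so they turn broad and lopsided while methyls barely change.

Spin KBr at about 5 kHz, observe bromine-79 on resonance, and adjust the angle until the rotational echoes last as long as possible, typically 8 to 10 ms. Make the final approach from one direction to avoid backlash. Then retune to carbon and compare the glycine carbonyl with a spectrum from before Tuesday, processed identically. If you have no KBr, adjust for the narrowest glycine carbonyl.

If the angle is right, check that the shim file for this probe was loaded. Poor shims distort every line by a similar amount in hertz, so they fit less well, but adamantane will tell you quickly. It is insensitive to the angle and should shim to a few hertz. Decoupling comes last, as it would hurt the glycine methylene more than the carbonyl.

Once glycine looks normal, rerun the same aspirin rotor alongside some unmilled material. Only the broadening that remains can be blamed on milling, and anything else run since Tuesday deserves a second look.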